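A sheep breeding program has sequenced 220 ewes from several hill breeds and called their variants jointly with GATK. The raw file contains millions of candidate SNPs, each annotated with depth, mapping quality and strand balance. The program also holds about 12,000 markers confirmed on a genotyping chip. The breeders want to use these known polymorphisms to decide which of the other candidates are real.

A site's annotations describe the reads aligned there, so a real polymorphism can have the annotations of an artifact. A chip marker beside a repeat, for example, may genotype perfectly by hybridization yet attract misplaced reads.

Variant quality score recalibration (VQSR) learns what good calls look like from your annotations at training sites. Badly sequenced markers therefore raise the scores of errors that resemble them.

Now consider the cutoff. With N truth sites and sensitivity s, only N(1 − s) may fall below it. If B sites are badly sequenced, at least B − N(1 − s) of them must pass. For 12,000 markers at 99.9%, just 12 can be rejected. If even a few percent are bad, the cutoff must sink to admit hundreds, along with every candidate that scores as well. Adding good training sites leaves this constraint intact. You have to reduce B, which gives the procedure.

1. Pull the chip positions, with their annotations, from the raw sheep calls.
2. Discard those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Check these limits against your distributions and count what remains.
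3. Supply the remainder to VariantRecalibrator as both training and truth. The prior is Q = −10 log10(1 − p), about 13 for p = 0.95.
4. Model the unfiltered callset, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. Apply the 99.9% tranche.

Evidence for the size of the gain is limited, so also run plain hard filtering and VQSR with all markers, then set aside SNPs common to all three. Build a benchmark from deeply sequenced ewes, using hard-filtered, fully called SNPs with a minor allele count of at least two. If a method's remaining SNPs blur the benchmark's principal component clusters or show faster linkage disequilibrium decay, suspect false positives and, for VQSR, tighten the tranche. For extremely divergent populations, hard filtering alone remains reasonable.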